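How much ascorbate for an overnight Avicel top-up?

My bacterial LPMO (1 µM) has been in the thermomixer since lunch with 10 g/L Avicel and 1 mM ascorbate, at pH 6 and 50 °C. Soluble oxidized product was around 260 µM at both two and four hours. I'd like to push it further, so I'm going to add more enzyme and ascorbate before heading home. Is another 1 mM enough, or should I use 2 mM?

Best answer: You may need none. Each cleavage uses about one ascorbate, so your soluble product explains only a quarter of your supply. Side reactions and oxidized sites on the solid take more, but enough can survive four hot, aerated hours to drive new enzyme. Another 1 mM can actually cost you product, probably through peroxide damage to the LPMO.

Split the reaction tonight: no addition, 1 µM fresh copper-loaded enzyme, 1 mM ascorbate, and both. Compare dilution-corrected gains after about 20 hours. Enzymes differ, so replenish ascorbate only if "both" beats enzyme alone.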